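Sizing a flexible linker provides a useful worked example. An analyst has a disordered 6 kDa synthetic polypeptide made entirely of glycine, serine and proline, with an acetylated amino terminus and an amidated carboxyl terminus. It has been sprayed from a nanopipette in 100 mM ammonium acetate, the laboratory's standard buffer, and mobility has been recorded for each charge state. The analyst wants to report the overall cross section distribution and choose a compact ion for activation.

The standard buffer is suitable. Lowering ionic strength enriches compact conformers when a disordered chain is closed by attraction between oppositely charged regions, because salt screens that attraction. This linker has neutral side chains and capped ends, so it has no such attraction to lose. The analyst therefore uses the existing data. Each cross section distribution is normalised to unit area, weighted by its charge state's share of the intensity, and added to the others. An intense, low-charge ion with compact measured mobility is then selected for activation.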